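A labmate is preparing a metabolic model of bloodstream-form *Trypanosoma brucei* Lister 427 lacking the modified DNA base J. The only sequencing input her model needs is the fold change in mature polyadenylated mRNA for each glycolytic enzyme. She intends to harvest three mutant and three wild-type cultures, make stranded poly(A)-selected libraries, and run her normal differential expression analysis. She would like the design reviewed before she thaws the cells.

Most people would reach for poly(A) selection first, and here they would be right. A second library type matters when these trypanosomes are compared for antisense RNA. In bloodstream-form Lister 427, only poly(A) libraries show the antisense peaks caused by J loss, and only rRNA-depleted libraries show the broad rise caused by losing histone variant H4v.

Her model, however, takes only mature polyadenylated mRNA, which is what her preparation collects. She should count sense reads per gene, estimate the fold changes as usual, and proceed with her six libraries.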